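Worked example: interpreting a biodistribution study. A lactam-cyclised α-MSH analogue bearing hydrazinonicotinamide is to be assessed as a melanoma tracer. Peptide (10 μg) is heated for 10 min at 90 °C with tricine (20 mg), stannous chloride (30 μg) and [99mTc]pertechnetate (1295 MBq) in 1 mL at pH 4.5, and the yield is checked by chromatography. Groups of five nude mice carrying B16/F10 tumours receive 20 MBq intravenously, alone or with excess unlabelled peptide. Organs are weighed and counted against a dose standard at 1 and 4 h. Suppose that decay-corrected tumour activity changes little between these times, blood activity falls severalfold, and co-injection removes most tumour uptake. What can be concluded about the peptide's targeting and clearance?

A gamma counter follows technetium, so the first question is whether the label still represents the peptide. Release of pertechnetate or proteolysis would mislead if the products accounted for most tumour counts. However, pertechnetate uptake cannot be competed by an α-MSH analogue, and fragments lacking the binding sequence would likewise be indifferent to excess peptide. Since co-injection removes most uptake, such species can contribute only a minority of the activity delivered to the tumour. Lactam cyclisation also protects against proteases, and appreciable free pertechnetate would reveal itself in the stomach and thyroid.

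A second consideration is that tricine is a relatively labile coligand and can exchange with donor groups on plasma proteins. If extensive, this would produce persistent blood activity and tumour uptake that resisted blocking. The severalfold fall in blood activity and the effective block argue against a dominant effect, although a protein-bound fraction could contribute to the late blood counts.

Unlabelled peptide in the preparation could also compete for receptors. Each 20 MBq dose contains about 1.5% of the batch, or roughly 0.15 μg, and somewhat more after decay. This might trim the absolute uptake, but the large effect of adding excess peptide shows that substantial specific binding remains at the tracer dose.

The results therefore support saturable, receptor-mediated tumour targeting, consistent with the melanocortin-1 receptor on B16/F10 cells. Activity is retained in the tumour from 1 to 4 h while clearing from blood, so the tumour-to-blood ratio improves severalfold and contrast against blood is better at 4 h. The retained label need not remain on intact peptide after internalisation, which does not weaken the targeting conclusion. The route of excretion must be read from the kidney, liver and intestinal counts.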